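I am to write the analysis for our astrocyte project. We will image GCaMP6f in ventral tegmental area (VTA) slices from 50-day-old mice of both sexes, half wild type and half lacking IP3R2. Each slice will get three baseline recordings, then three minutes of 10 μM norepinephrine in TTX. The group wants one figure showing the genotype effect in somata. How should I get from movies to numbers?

Whatever I write will apply one definition of a response to two groups whose signals needn't look alike. Losing a component can change the form of a signal, and a measure built for the normal form then misreports what remains.

Here wild-type somata can oscillate strongly, while knockouts can give a low plateau, probably through other IP3 receptors. A sliding baseline could subtract that plateau, and I would call the cells silent. A simple threshold could pass about 90% of them, and I would call them nearly normal.

I can't take even the wild-type response for granted. Depending on the lab, nearly every soma answers 10 μM or none obviously answers 40 μM, and nobody knows why. So I'll confirm ours before interpreting any knockout movie.

Then I'll fix F0 before the drug, mark onset where the whole field exceeds its baseline mean by two standard deviations, and analyze the next minute. The figure will show traces, maximum ΔF/F0 and area under the curve, so that a plateau around a third of wild-type height, if we have one, is plain to see.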